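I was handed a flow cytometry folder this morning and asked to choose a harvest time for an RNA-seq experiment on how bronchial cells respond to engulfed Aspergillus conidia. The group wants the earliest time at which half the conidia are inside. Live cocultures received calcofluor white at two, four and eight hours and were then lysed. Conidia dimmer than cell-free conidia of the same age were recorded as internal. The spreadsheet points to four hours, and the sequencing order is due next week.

Conidia sitting on epithelial cells can stain weakly with calcofluor without ever entering them. Stalled germination may explain this, though that is unproven. Our controls never met a cell, so matching their age cannot reveal the effect, and any correction based on them inherits it. Nearly everything could look engulfed while almost nothing is. I might end up sequencing a response to surface contact.

I need positions before I choose a time. I will prelabel the conidia, keep serum constant, fix at each candidate time, and outline membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). In orthogonal views of full-depth confocal z-stacks, only completely enclosed conidia will count as internal. I will score 100–200 cell-associated conidia per well, with three wells in each of three experiments, and calculate 100 × internal / (internal + surface-bound). Macrophages will be my positive control.

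The evidence for this dimming is narrow, so I will compare our images with parallel flow samples. The order must wait, because possibly none of these times reaches half.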